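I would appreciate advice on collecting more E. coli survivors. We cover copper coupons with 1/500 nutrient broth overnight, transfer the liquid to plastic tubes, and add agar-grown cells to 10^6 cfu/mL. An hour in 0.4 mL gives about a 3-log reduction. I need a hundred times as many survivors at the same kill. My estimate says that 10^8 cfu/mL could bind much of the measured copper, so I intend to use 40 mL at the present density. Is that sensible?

The liquid leaves the coupons before the cells go in, so your cells receive a fixed dose of dissolved copper. Your binding estimate is a reasonable guide, and scaling the volume is the right plan.

Such estimates can mislead when a wet film stays on the metal. There, log reduction can remain roughly steady from 10^5 to 10^9 cfu/mL, perhaps through ion replenishment and contact killing, although labs' results are mixed and it needs checking locally. Neither process is available in your tubes.

Prepare enough liquid at the same ratio of coupon area to volume, pool it, and confirm its copper concentration. Add cells at 10^6 cfu/mL and keep the temperature and the one-hour exposure. Continue with agar-grown cells, since changing the pre-culture can change susceptibility.

Expected survivors are density × volume × 10^(−R), so 40 mL at R = 3 should supply 40,000. Run the small and large volumes together with copper-free controls, and confirm that R = log10(control count / treated count) agrees between them.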